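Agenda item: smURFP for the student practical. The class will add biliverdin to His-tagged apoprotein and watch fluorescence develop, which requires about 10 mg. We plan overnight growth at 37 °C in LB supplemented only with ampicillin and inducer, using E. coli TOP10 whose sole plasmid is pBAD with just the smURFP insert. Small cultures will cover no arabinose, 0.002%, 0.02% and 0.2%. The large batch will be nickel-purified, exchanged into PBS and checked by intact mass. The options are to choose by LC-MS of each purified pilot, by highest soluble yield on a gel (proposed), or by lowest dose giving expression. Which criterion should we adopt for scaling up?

A band in the soluble fraction measures how much smURFP polypeptide stays in solution. What the class needs is protein with an empty pocket that can take up biliverdin and become fluorescent. An ordinary stained gel won't reliably distinguish empty from loaded protein, so choosing the strongest band assumes that arabinose changes the amount you get without changing how much is already occupied.

That assumption would be doubtful if the cells were making biliverdin, because the balance between protein and chromophore production could then shift with induction. Here, though, the only plasmid carries only smURFP. There is no added heme oxygenase, TOP10 is a laboratory K-12 strain with no meaningful biliverdin production of its own, and your LB has no chromophore supplement. The protein should therefore be essentially all apoprotein at every dose. Purifying each pilot for LC-MS would spend time measuring an occupancy that has no reason to vary.

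The other step is from soluble protein to usable protein. Strong overnight expression at 37 °C could send some into inclusion bodies, but comparing soluble fractions already discounts that material. Solubility does not prove correct folding, although it is a reasonable guide for a small, stable protein evolved for expression in E. coli. smURFP also attaches biliverdin by itself, so no missing lyase will stall the reaction in PBS. Truncation or an unexpected adduct on the attachment cysteine should show in the intact mass you already plan for the batch the students will actually use.

Choosing the lowest dose that gives expression would make sense if heavy induction spoiled the product or crippled growth. Nothing suggests the former, and the latter would appear as a lower soluble yield from the same volume of culture. Otherwise, a minimal dose just risks making you grow and process more cells to reach 10 mg. Your uninduced culture will help identify the right band.

Adopt the highest soluble yield on the gel, as proposed, and scale up at that arabinose concentration.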